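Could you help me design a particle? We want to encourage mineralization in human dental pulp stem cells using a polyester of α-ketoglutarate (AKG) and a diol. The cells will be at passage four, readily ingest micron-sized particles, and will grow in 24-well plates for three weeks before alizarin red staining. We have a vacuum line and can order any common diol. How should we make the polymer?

Half of the building blocks in your polymer are there only to hold the other half together, but the cells will receive both. Whenever a carrier breaks down, its structural ingredients become part of the treatment, and their effects can outweigh the cargo's.

Here every AKG comes with one diol, possibly released inside the cell. A poorly tolerated diol could reduce your staining and persuade you that AKG is bad for pulp cells.

In pre-osteoblasts, the diol can reverse the outcome. Particles made with 1,10-decanediol, a tempting choice for slow release, suppress differentiation, probably in part through diol toxicity. Those made with 1,8-octanediol promote it. Pulp cells may rank them differently, so treat octanediol as your first candidate and let tolerability decide.

Melt equimolar AKG and 1,8-octanediol, and stir at 120 °C under vacuum for 36 hours without catalyst. Precipitate from dichloromethane into methanol. Then emulsify 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol, with two minutes of probe sonication. Titrate both the free diol and the finished particles on your cells. Adopt the formulation only if alkaline phosphatase and mineralization exceed those in untreated, diol-only and size-matched PLGA particle controls.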